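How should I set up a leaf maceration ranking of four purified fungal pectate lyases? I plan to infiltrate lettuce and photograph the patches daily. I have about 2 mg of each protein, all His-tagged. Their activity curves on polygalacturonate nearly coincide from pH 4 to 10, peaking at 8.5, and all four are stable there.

Whenever different candidates are compared, ask whether the test conditions could suit some better than others. Carboxylated mannan, a modified yeast polysaccharide, looks worse at binding a human lectin in standard buffer than it does with extra calcium, while native mannan is unaffected. Likewise, a common buffer underrates any lyase whose pH optimum lies far away.

But that requires different pH curves, and yours coincide, so one buffer is fair. Dialyze all four together into Tris at pH 8.5, and adjust them to 0.4 mg/mL with equal calcium. Infiltrate them beside the final dialysate, then score softening at five hours and daily afterwards. Report the ranking with its pH.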